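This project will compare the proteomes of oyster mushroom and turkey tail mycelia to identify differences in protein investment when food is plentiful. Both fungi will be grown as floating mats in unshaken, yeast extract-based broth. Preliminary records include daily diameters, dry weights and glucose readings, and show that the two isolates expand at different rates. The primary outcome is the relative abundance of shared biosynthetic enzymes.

The obvious design would match mats by diameter and confirm continued weight gain. We will use diameter only for scheduling, because growth can outlast the free amino acids even while glucose remains. Species may react differently to that shortage, creating or concealing proteome differences.

Sample eligibility will depend on F, the free amino acid concentration in spent broth divided by that in uninoculated broth. Samples will be filtered and deproteinized before analysis, and medium batch and depth will be constant.

A pilot spanning 10–80% coverage will locate where F is about 0.5 or higher for each fungus. This may be as early as 20% coverage, although that guide is not established for these species. If another nutrient runs out sooner, we will track it instead.

Every harvested dish will be assayed, and only mats with F between 0.4 and 0.7 will be pooled for proteomics. Because this window is untested, younger mats will provide a sensitivity check. We will verify and report similar residual concentrations before interpreting species effects.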